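When the peptide GsMTx-4 shrinks clots in flowing blood, it is tempting to attribute the whole reduction to the force-sensitive channels it blocks. However, it also inhibits P2X1, an ATP receptor that supports clotting. Disabling two contributors can produce a larger effect than losing the advertised one.

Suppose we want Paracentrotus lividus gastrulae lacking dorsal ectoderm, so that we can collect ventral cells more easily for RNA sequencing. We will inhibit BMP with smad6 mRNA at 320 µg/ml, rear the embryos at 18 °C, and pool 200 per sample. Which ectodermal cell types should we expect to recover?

This forecast also depends on a blocker's selectivity, and will fall short if another regulator of the outcome is hit.

| Role | Clot | Embryo |
|---|---|---|
| Blocker | GsMTx-4 | Smad6 |
| Intended target | Force-sensitive channels | BMP signalling |
| Also affected | P2X1 | Nodal response |
| Extra loss | ATP-supported growth | Ventral identity |

Copying the BMP knockdown predicts ventral cells plus an enlarged ciliary band, but that holds only below about 180 µg/ml. Above about 220, Smad6 also suppresses Nodal targets, probably through related Smads. At 320, expect band-like, onecut/hnf6-positive ectoderm throughout, with the desired ventral identity lost. Before collecting, test doses spanning both ranges by in situ hybridization, and pick one that removes dorsal msx yet preserves chordin at swimming blastula.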